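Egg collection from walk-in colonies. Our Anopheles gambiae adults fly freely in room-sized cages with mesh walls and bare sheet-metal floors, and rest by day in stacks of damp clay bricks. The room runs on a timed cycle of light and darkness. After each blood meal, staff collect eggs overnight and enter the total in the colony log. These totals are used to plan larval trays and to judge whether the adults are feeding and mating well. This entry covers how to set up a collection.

Keep a dim lamp on the egg dish all night. In unbroken darkness, females often lay on the floor, so a healthy colony can look unproductive.

1. Two to three days after feeding, cover a soaked sponge with filter paper in a 16 cm Petri dish. The sponge keeps the paper wet.
2. Before dusk, set it beside the bricks, so females have little distance to search.
3. Aim a cool lamp at it, using the faintest light that visibly picks it out. An unlit dish is probably hard to find, while shiny metal may resemble water. Limit spill onto the floor as a precaution.
4. Leave the room cycle unchanged, but power the lamp independently of the timer, which would otherwise cut it off when it is needed.
5. Next morning, remove the dish, switch off the lamp and inspect the floor, because eggs there are missing from your total.

This practice rests on experience in one facility. Validate it before using it with other species or in work requiring true darkness.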